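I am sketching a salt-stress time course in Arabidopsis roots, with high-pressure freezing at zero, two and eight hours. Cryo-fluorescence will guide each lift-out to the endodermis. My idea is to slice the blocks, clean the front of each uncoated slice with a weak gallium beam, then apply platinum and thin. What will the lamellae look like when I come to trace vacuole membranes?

Thinking it over, I should expect curtains at every time point. Targeting finds my cells, but a weak polish with the top exposed still leaves too many milling streaks. What gives a continuous coat and hardly any curtaining is the combination of an organometallic platinum top cap, a 1 nA polish and a face coat afterwards.

Since experience varies among labs, I want my own blind comparison with neighbouring slices polished at 1 nA before they are capped. I'll use a spare root, and cap first throughout the time course if those slices look better.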